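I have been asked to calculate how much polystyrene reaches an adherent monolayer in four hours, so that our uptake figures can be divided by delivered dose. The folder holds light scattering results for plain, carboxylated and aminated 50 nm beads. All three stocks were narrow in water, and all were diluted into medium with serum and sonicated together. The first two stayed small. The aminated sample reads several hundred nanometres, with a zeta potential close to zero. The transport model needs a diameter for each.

Diameter governs diffusion and settling, so my answer depends on that large aminated value. I could put it down to lost charge, but aminated beads can be nearly neutral in medium and still start out mostly single if they are only vortexed. Sonication itself can clump them at settings the other surfaces tolerate. I might be modelling our handling.

Before calculating, I will split a fresh dilution of each bead, vortex one half, sonicate the other, and read both straight away beside a medium blank. If only the sonicated half coarsens, I will ask for the uptake run to be repeated with vortexed aminated beads, aiming for one main peak near bead size and a polydispersity index around 0.2 or less. I cannot attach the new diameter to the old uptake figures, because those cells received clumps. If both halves are poor, I will examine the medium, concentration and stock.

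I also need a four-hour reading, since vortexed aminated beads can cluster gradually. Evidence for the sonication effect covers few conditions, so our own split will decide.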